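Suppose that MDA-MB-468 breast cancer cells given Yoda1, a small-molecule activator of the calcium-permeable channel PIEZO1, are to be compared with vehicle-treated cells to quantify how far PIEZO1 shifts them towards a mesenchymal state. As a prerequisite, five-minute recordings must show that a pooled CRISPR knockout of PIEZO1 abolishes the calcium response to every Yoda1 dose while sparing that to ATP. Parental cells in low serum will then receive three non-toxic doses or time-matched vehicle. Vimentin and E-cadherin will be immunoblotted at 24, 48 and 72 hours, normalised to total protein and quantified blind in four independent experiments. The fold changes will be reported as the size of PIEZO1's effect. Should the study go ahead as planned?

The knockout recordings will tell us that Yoda1 needs PIEZO1 to raise calcium within five minutes, and the ATP response will show that the edited cells can still signal. Our blots, however, come after as much as 72 hours, an exposure more than 800 times longer.

During that time, channels inactivate and calcium pumps compensate, so the initial signal may fade. That alone would not undermine us, because a brief signal can launch a lasting transcriptional programme. But Yoda1 is hydrophobic and can keep partitioning into cell membranes, especially with little serum protein to bind it. Any slow action on kinases, trafficking or stress pathways could change vimentin or E-cadherin without producing an early calcium rise or killing cells. Neither the recordings nor the choice of non-toxic doses would exclude this. A tidy dose response would not help either, since off-target effects also grow with concentration.

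The cultures will meanwhile become denser and adapt to low serum, both of which can move these markers. Time-matched vehicle accounts for that shared drift. Housekeeping proteins could shift as the cytoskeleton remodels, but normalising to total protein avoids that problem, and four blinded experiments are reasonable for detecting substantial changes.

What remains is attribution. Comparing treated and untreated parental cells measures everything Yoda1 does. If vimentin were to triple in parental cells and double in cells lacking PIEZO1, only a 1.5-fold increase would depend on the channel, yet we would have reported threefold.

We should therefore amend the study before it starts, taking the knockout pool through the same doses, vehicle and time points as the parental cells, and reporting the ratio of their fold changes as the PIEZO1-dependent effect. Because unedited cells can overtake a pool, we should also confirm that the calcium response is still absent at the passages used. We cannot say whether off-target effects will prove large, but we can be quite sure that the present design would count them as PIEZO1's.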